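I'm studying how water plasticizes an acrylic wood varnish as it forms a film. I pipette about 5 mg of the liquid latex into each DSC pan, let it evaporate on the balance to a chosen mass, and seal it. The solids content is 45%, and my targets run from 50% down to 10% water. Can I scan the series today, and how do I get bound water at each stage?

Yes, scan them today as you have prepared them. Prompt measurement is a problem when water is added to an already dried film, which needs about a week of immersion to avoid a low bound water reading. Your samples begin as liquid latex, so the particles have been surrounded by water all along. Soaking would also erase the drying stages that you want to measure.

1. Record each pan's tare and the initial latex mass. Multiply that latex mass by 0.45 to get dry solids, and correct for any nonpolymer solids when calculating polymer mass.
2. Seal hermetically at the target and reweigh. The sealed sample mass less the dry solids is the total water.
3. Run at 5 °C/min between −60 and 60 °C. Homogenize by heating, cooling and heating, and take your numbers from the subsequent cooling leg. A heating leg would combine the two kinds of freezable water in one peak.
4. Measure the area of the sharp exotherm around −20 °C for free water. Measure any signal from about −40 to −50 °C for freezing bound water, including both parts if it is split.
5. Turn each heat into a mass by dividing by the crystallization enthalpy. Say whether you used the conventional 334 J/g or allowed for supercooling, which gives about 290 J/g at −20 °C. The conventional value makes total bound water larger.
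6. Calculate total bound water as total minus free, and nonfreezing water as total bound minus freezing bound. Express each per gram of polymer.
7. Reweigh the pans afterward to check for leaks, then plot each population against water content, alongside the glass transition wherever you can resolve it.

Expect the free-water peak to shrink or disappear toward the dry end of the series. Present the results as describing a drying varnish, since water entering a finished coat is distributed differently.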